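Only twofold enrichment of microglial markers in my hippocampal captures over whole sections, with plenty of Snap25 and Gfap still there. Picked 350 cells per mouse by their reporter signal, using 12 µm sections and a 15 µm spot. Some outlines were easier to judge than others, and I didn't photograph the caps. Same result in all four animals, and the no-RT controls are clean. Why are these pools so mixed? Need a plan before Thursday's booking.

Most likely you are lifting neuropil along with each microglial cell. Their somata are only about 5 to 10 µm across, so a 15 µm spot through 12 µm of tissue collects mostly neighbouring material. Uncertain outlines and nonspecific pickup could add to that.

1. A day or two before Thursday, cut sections at 6 to 8 µm and check the reporter after your usual dehydration. If outlines are blurred, try a rapid stain with conjugated anti-CD11b. If the trouble is faint GFP in fresh-frozen tissue, pilot sucrose on your next animal to help preserve the signal without fixative: perfuse with PBS then 20% sucrose, and soak overnight in cold 30% sucrose before freezing. This won't rescue brains already frozen.

2. Use the smallest spot that lifts reliably, about 7.5 µm on an infrared system. Take only distinct somata, away from the pyramidal and granule layers.

3. Photograph the section and cap after capture. Oversized pieces implicate spot size, while tissue outside the spots means nonspecific pickup, which gentle blotting on a clean sticky note can reduce.

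4. Use one animal to compare about 100 cells at the old settings, 100 at the new settings, and matching reporter-negative spots. Measure P2ry12 or Hexb against Snap25 and Gfap. If the new pools still resemble the negative spots, suspect cell identification.

Expect some Snap25 and Gfap even in good captures. If enrichment stays near twofold and you need purity, sort microglia after cold dissociation, or sort PU.1-positive nuclei if you only have frozen tissue.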